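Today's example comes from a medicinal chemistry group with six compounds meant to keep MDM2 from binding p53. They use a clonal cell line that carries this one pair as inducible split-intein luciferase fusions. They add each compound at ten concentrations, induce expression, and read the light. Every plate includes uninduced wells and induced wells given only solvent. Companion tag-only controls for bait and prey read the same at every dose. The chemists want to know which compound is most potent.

The light in these wells appears when the intein halves meet and splice luciferase together, whether through binding or through chance collision. More protein means more collisions. When you compare many different pairs whose expression varies widely, that becomes troublesome, because background can rise less than proportionally with the product of the tag-only signals. Dividing by the product then overcorrects, and you need a log-log line fitted to non-interacting pairs.

But look at what our chemists have. Every test well holds the same pair in the same clone, and the tag-only readings stay put. There are no expression differences to correct, and a panel of unrelated pairs would add nothing.

So we normalize in the ordinary way. Subtract the mean uninduced signal from each reading, divide by the difference between the solvent-only and uninduced means, and multiply by one hundred. Plot that percentage against log concentration and fit a four-parameter logistic curve. Then compare the half-maximal inhibitory concentrations, with their confidence intervals. The lowest marks the most potent compound in this assay.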